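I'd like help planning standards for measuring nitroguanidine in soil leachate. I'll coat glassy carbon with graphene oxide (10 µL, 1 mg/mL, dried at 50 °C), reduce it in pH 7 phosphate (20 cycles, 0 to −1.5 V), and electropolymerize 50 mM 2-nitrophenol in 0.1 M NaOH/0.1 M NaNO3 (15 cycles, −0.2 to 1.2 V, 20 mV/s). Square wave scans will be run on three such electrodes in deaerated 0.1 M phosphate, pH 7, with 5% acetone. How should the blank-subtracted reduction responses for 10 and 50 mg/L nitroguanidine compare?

The square wave current reflects everything reduced in the scanned window, including the nitro group of nitroguanidine. At about 104 g/mol, the standards are roughly 0.10 and 0.48 mM, which is ample for a multielectron reduction.

One concern is that phenol oxidation can deposit an insulating film. To erase the response, however, it would have to seal nearly all of a rough, porous reduced graphene oxide layer. A thin, self-limiting coating is more likely to leave access for this small, neutral molecule. Partial blocking would lower both responses by a similar fraction and preserve their ratio.

The film also carries reducible nitro groups, so a cathodic signal could appear with no nitroguanidine present. Blank subtraction removes this provided it is stable, and it would distort the ratio only if its drift were appreciable beside the 10 mg/L response. Repeating blank scans until they overlap addresses that. Deaeration removes most of the oxygen signal, while acetone contributes little when matched between solutions. If nitroguanidine were not being detected, both subtracted responses would lie near zero.

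Saturation of adsorption sites could flatten the calibration, but dissolved analyte can still arrive by diffusion, and nothing given points to strong curvature over this range.

The 50 mg/L standard should therefore give a clearly larger reduction response, roughly five times that at 10 mg/L. Standards at 10, 20, 30, 40 and 50 mg/L, all in 5% acetone, are suitable. Each electrode needs its own calibration, and a spiked leachate will show whether the slope carries over to samples.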